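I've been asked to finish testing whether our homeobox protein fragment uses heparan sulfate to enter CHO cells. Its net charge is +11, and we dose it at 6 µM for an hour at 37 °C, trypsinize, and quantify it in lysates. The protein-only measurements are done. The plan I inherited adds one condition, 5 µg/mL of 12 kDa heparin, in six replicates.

Before booking cells, I should check whether that much heparin can occupy the protein. The chains are at 5/12, or 0.42 µM, so R, the protein-to-chain ratio, is about 14. Calorimetry would tell me n, the number each chain holds. For now I'll divide the chain's roughly 55 charges by 11 and call it five.

So I have nearly three proteins per site. The plan assumes bound protein stays outside, but long chains can gather excess protein into micrometre-sized aggregates that cells seem to endocytose well. Uptake could climb severalfold, even after trypsin. It could also fall, since low doses sometimes inhibit and results vary between labs. Six replicates at one dose won't reveal the curve.

The dose series therefore comes first. R equals n near 14 µg/mL and reaches n/3, my starting point for competition, near 43 µg/mL. I'll use 0, 2, 5, 15, 45 and 120 µg/mL, then choose replicate numbers once I've located any crossover.

I'll run dynamic light scattering on protein alone and on the low-dose and high-dose mixtures. Nothing gets spun or filtered before dosing, because that could remove the particles in question.

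Any enhancing dose gets repeated at 4 °C. Cold blocks endocytosis, and the direct translocation that remains appears to need anchored heparan sulfate, so I expect inhibition. The comparator must be cold protein alone, since cooling itself may cost about half the uptake. I'll also try a 20-residue heparin fragment, which should give neither particles nor a boost.

If a rise coincides with particles, reverses in the cold and disappears with the fragment, I'll attribute it to aggregate endocytosis, noting that this mechanism is inferred from limited evidence. It wouldn't rule out heparan sulfate dependence, which I'll test in deficient CHO cells.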